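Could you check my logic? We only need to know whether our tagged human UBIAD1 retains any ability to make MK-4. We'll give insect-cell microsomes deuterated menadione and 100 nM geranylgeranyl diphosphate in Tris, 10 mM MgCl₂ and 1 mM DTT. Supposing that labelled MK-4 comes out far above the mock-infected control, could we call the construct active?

Yes, after one thought about the buffer. It includes a supplement customary for the enzyme family, and such supplements can work against individual substrates. In UBIAD1 microsomes, magnesium can favour geranyl and farnesyl diphosphate while lowering MK-4 formation, which is greatest with none added.

That misleads when a conclusion rests on the amount of product, or on its absence. Yours would rest on its presence. Partial inhibition cannot create labelled MK-4, so a clear excess over the control establishes activity, and you can run the experiment as written.

Laboratories differ over the suppression, so if you later want maximal rates or donor preferences, check your preparation's pH optimum and titrate magnesium from zero for each donor then.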